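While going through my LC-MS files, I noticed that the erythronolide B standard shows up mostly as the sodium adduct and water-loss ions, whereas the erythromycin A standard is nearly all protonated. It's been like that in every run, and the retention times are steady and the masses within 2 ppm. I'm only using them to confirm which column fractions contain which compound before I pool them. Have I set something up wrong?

No, that's what these compounds normally do in positive electrospray. Erythromycin A has a basic dimethylamino group on its desosamine, so it protonates readily. Erythronolide B has no amine, so it tends to pick up background sodium or lose water after protonation.

For your fractions, extract m/z 734.469 for erythromycin A and 425.251 for sodiated erythronolide B, with the water-loss ion at 385.258 as confirmation. Match the retention times to your standards and go ahead and pool.

Just bear in mind that erythromycin usually gives a much stronger signal, so a small erythronolide peak in an overlapping fraction can represent more material than it seems to.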